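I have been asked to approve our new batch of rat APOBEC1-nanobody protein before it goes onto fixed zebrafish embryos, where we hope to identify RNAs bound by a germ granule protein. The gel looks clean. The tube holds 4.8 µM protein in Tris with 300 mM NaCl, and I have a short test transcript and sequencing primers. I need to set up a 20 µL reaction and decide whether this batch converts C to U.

Reaching 1.2 µM enzyme would take 5 µL of stock. Carried-in salt equals stock concentration × added volume / reaction volume, so I would have 300 × 5 / 20 = 75 mM NaCl before adding any buffer. That alone could blank my Sanger trace and make me reject good protein.

I will concentrate it to 18 µM, so that 1.33 µL supplies the enzyme and about 20 mM NaCl. Everything else must be free of added salt: 20 mM Tris pH 7.5, 5 mM DTT and 0.1 µM RNA. I must also count whatever the RNase inhibitor brings. The tubes get 16 hours at 37 °C, since room temperature would probably show nothing either.

I should expect T/(C+T) near a quarter at good sites, with nothing above noise in my no-enzyme tube. Other labs' experience is mixed, so I will also run 50, 75 and 150 mM.

For the embryos, ice-cold PBS can hold the enzyme off during binding and washing. Two cold low-salt rinses and a night in low salt at 37 °C should switch it on.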